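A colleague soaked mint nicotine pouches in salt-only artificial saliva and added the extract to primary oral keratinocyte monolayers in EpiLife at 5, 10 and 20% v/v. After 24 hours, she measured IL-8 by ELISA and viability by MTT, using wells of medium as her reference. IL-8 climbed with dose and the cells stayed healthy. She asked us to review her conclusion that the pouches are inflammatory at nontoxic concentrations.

The conclusion does not follow yet, because the saliva increased along with the dose. In such monolayers, 5–20% protein-free saliva can itself raise IL-8 dose-dependently, up to roughly 15-fold, with normal MTT readings. It could account for her entire curve.

She should first run pouch-free saliva at 1, 2.5, 5, 10 and 20%, assaying supernatants neat, 1:5 and 1:25. Dividing each blank by the medium control gives the vehicle effect. She should take the highest percentage within a tolerance set beforehand from control variability. If none passes, she can extract in medium or qualify 3D tissue, which tends to show no consistent IL-8 rise. Adding mucin and enzymes is no guarantee, since effects vary with recipe, cytokine and model.

She should then repeat the exposure with equal total saliva at every dose, divide extract by matched blank, and report absolute concentrations and the vehicle effect too. A known inflammatory stimulus must still respond clearly in that vehicle. Evidence for the size of the background is thin, so she should measure it in several donors.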